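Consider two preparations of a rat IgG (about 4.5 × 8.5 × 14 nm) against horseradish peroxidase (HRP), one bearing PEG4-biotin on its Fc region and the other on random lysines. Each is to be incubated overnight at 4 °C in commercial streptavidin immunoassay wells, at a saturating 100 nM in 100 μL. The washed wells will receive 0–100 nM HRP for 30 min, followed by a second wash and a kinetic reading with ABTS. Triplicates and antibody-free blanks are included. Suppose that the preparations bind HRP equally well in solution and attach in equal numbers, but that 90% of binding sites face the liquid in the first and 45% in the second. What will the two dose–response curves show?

With equal antibody numbers and twice as many exposed sites, the Fc-labelled wells should capture about twice as much HRP.

Crowding could undo this if neighbouring antibodies left too little room for the enzyme, forcing both surfaces towards the same ceiling. As a rough estimate, streptavidin wells hold around 1 pmol of IgG per cm², or about 170 nm² per molecule. Saturation means that the reachable streptavidin sites are filled, which need not produce a tightly packed layer. HRP is only about 5–6 nm across, so two molecules cover roughly 50 nm², and the flexible Fab arms provide further room. Both surfaces also carry the same antibody density. Local hindrance might trim the advantage, but is unlikely to erase it.

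The simple prediction therefore holds. Both blank-corrected curves will rise and level off, provided 100 nM is well above the dissociation constant. They will reach half-maximum at similar HRP concentrations, with the Fc-labelled curve showing roughly twice the initial slope and twice the plateau ABTS rate.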